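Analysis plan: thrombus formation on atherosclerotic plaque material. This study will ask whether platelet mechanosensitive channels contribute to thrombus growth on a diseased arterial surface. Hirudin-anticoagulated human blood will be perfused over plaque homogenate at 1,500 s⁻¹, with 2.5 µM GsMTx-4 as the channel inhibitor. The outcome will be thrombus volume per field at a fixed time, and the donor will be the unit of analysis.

The usual analysis compares GsMTx-4 with vehicle and assigns the reduction to mechanosensitive channels, but it cannot show how much is independent of P2X1. The peptide inhibits P2X1 calcium responses by about 40% in washed human platelets, and P2X1 supports thrombus growth in flowing blood. The design below works for PPACK blood on collagen at about 1,000 s⁻¹. We are extending it to a different surface, anticoagulant and shear rate, where P2X1 could also matter.

1. We will verify that 1 µM NF449, a P2X1 antagonist, abolishes the calcium response to 10 µM α,β-methylene ATP in washed platelets. The buffer will contain calcium and 0.32 U/mL apyrase to prevent desensitisation. Block in whole blood will be inferred from this check.

2. Each donation will supply four arms: vehicle (V), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N) and both drugs (B). Fields will be averaged within each arm and donor.

3. The primary test, for action beyond P2X1, will compare B with N within donors. The reduction is 100 × (N − B)/N. Replication will allow for there being less thrombus to inhibit with NF449 present.

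4. The total effect will be calculated as 100 × (V − G)/V.

5. We will compare N with V to see whether P2X1 contributes on plaque. Even without a reduction, all arms will stay unless NF449 is shown to work in this medium and we could have detected a drop much smaller than the peptide's.

6. We will neither subtract the two percentages nor present one as more accurate. Direct P2X1 inhibition may inflate the total effect. Alternatively, on an untested hypothesis, mechanosensitive channels promote ATP release, so that NF449 masks some of their contribution.

Both reductions will be reported with denominators and confidence intervals. We will claim action independent of P2X1 if B is consistently below N.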